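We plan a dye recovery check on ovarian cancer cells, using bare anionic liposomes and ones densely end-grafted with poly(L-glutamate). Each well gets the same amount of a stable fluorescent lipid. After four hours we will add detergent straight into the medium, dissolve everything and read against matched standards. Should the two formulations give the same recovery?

A crowded coat of end-tethered chains does raise a question, because it can keep particles off cells, probably by forming a hydrated brush. In one ovarian line, grafted poly(L-glutamate) gives about a tenth of bare association, whereas adsorbing it over a polycation gives about ten times bare. Your grafted particles may well remain mostly in the medium.

For that to lower a reading, however, the unbound particles must be removed or go uncounted. You are dissolving cells and medium together, so dye that never reaches a cell still contributes. Expect the same recovery from both, close to complete. Keep the equal doses and read against your standards as planned.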